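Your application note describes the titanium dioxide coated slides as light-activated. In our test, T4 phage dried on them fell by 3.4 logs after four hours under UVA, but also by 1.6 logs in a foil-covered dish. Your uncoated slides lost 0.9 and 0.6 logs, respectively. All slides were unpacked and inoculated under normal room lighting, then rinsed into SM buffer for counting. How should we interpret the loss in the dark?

The dark loss is most likely ordinary drying loss plus poorer recovery from the coating, and it doesn't by itself show activity without light. Uncoated slides lost 0.6 logs in the dark, so the coating accounts for about 1.0 log. UVA added 1.8 logs on coated slides and 0.3 on uncoated ones, leaving about 1.5 logs attributable to photocatalysis, provided replicates agree.

Phage can adsorb strongly to titanium dioxide, and an SM rinse may leave much of it behind. Compare your rinse with a few minutes of vortexing in 3% beef extract with 0.1% Tween 80 at about pH 9, neutralized promptly. Check first that your stock tolerates this treatment. If the gap closes, adopt the stronger elution.

Light during setup is the next possibility, since daylight and fluorescent tubes supply some UVA, whereas ordinary white LEDs supply almost none. Store slides in the dark for two days, then unpack, inoculate and dry them under red or amber light alongside a set handled as before. If only the room-lit set shows the extra loss, keep the protected handling.

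The coating may also cause some real dark inactivation, through surface contact or because drops spread further on it. Spreading speeds drying and leaves fewer phage per wetted area, and sparser virus deposits tend to lose infectivity sooner. To see whether this matters for T4, compare drop footprints. If they differ, put the same dose and volume over the same marked area on both slide types, checking that the liquid neither retracts nor escapes. Keep temperature and humidity matched, including under the foil.

You can separate these in one run by eluting triplicate coated and uncoated slides immediately after spotting, when just dry, and after four dark hours. An immediate gap suggests adsorption, one appearing at dryness suggests drying damage, and a widening gap suggests slow inactivation or tighter binding. If it remains unclear, add qPCR. Genomes and plaques falling together point to retention, while plaques falling alone point to inactivation.

Report the light-dependent reduction separately, and describe the extra dark log as a loss of recoverable phage for now.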